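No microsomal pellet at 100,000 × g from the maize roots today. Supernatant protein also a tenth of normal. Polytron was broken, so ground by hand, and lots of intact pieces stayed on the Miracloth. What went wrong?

The hand grinding almost certainly left most cells unbroken. Intact pieces on the Miracloth and low soluble protein both put the loss before the spin, and a tenth of your normal pellet could easily be invisible.

Borrow a homogeniser if you can, or use a chilled blender in three or four 10 second bursts. A mortar also works with a few changes:

- Cut the roots into 1 to 2 mm pieces with a razor first, because long, fibrous maize roots slide under the pestle.
- Grind a few grams at a time in a cold mortar with acid-washed sand and about 1 ml of buffer per gram. Once you have a smooth paste, dilute to your usual volume.
- Squeeze the Miracloth gently, regrind the residue and pool the filtrates. Your clearing spin will remove any sand.

If the roots still resist, powder them in liquid nitrogen and thaw into buffer. That is fine for Westerns, though fresh tissue is safer if you need sealed vesicles for transport assays.

Before the next ultracentrifuge run, do a quick Bradford on the cleared extract, keeping the residue on ice so you can regrind if total protein is well below normal. If you still have today's tubes cold, rinse the expected pellet position with 30 to 50 µl of buffer, as there may be enough for a blot.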